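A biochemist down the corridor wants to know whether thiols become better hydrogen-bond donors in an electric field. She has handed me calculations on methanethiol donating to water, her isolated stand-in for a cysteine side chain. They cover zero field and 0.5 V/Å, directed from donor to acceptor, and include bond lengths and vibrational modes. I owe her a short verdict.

Her field lies just where a donor red shift can suggest strengthening although binding is unchanged or slightly weaker. Contact lengths can also miss changes in strength. I'll therefore base my verdict on D(F) = E_thiol(F) + E_water(F) − E_complex(F), relaxing each isolated partner, dipole aligned, in the field the complex feels.

I'll add higher fields, where the S–H red shift should qualitatively back up the energies. Little is established for this pair, so I'll plot both and call the bond stronger only where D increases.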